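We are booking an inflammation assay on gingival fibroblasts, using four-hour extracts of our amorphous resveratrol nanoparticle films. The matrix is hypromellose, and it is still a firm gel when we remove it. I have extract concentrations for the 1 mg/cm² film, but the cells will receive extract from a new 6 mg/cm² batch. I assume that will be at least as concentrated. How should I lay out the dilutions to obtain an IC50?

Assay the new extract before fixing any dilutions, since it could be weaker than the old one and distort your IC50. Heavily loaded amorphous drug may precipitate within gel that outlasts the extraction. This is not established for resveratrol, so extract equal areas of both films in equal volumes, confirm that the medium is unsaturated, and quantify against low standards.

Should the new film yield less, move to a quicker-disintegrating base such as hydroxypropyl starch. Plasticizer swaps and minor additives are poor bets. Build your series from the measured concentration.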